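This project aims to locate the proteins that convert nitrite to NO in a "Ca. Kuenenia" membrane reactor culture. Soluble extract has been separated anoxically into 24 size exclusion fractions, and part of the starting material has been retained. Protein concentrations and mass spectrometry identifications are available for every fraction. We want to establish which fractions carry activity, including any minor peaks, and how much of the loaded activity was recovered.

**Incubation.** All reactions will stand unshaken as 0.3 mL of liquid in sealed 20 mL vials. The generous gas volume raises activity, probably by drawing off inhibitory NO. Although agitation might be expected to add to this benefit, it has been observed to depress activity in this assay and could hide minor peaks. Diffusion should be sufficient for so shallow and slow a reaction.

Support for the shaking effect is limited, and its size and mechanism are unknown. We will adopt shaking only if it outperforms static incubation in parallel replicates of the starting extract, each condition having its own enzyme-free blanks.

**Reactions.** The anoxic mixture will contain 200 mM phosphate (pH 6.2), 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Each fraction will supply 50 µL of the final volume, while starting extract will be assayed at 20 µg protein/mL. Reactions will begin with 0.5 mM nitrite and proceed at 30 °C in darkness.

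**Rates.** Nitrite will be measured at 0, 1, 2, 3 and 4 hours. We will fit the linear decline and subtract the blank, repeating at lower loading if a trace flattens early. Specific activity in nkat/mg equals consumption in µM/s divided by assay protein in mg/mL. Crude extract should give roughly 0.7.

**Recovery.** Activities will be scaled to whole fraction volumes, summed and divided by the activity loaded. Losing about a third or more would be unsurprising.

**Validation.** Leaving out protein, ascorbate or mediator should remove nearly all activity. Peak fractions will be incubated with ¹⁵N-nitrite under helium for GC-MS. We will check that ammonium is negligible and that nitrite consumed equals NO + 2 × N₂O + 2 × N₂ in moles, with dissolved gases estimated by Henry's law. Co-eluting proteins will be reported as candidates, since artificial donors cannot establish a physiological role.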